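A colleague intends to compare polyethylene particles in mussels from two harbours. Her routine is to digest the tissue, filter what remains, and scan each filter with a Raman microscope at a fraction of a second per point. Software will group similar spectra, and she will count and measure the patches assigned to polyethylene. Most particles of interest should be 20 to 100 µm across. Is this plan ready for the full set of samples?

The plan needs a pilot first. With polylactide, this kind of scan misses particles and gives far less area than measuring them individually. Brief exposures may leave spectra too faint to classify, or the grid may step over small particles. Laboratories do not all see the same loss, and polyethylene from mussels could behave differently.

She should load a filter sparsely, since touching particles make optical counts read low, and photograph a few fields in darkfield. Her smallest target should cover more than 50 pixels, which 2 µm per pixel achieves. She should take counts and outlines from the photographs, collect about 20 seconds of signal near each particle's centre, and match it against a library. Unmatched particles must be reported as unidentified, and on a crowded, dirty filter they can be the majority.

She should then overlay her routine maps and compare confirmed counts and outlines. I recommend keeping the scan only if the disagreement is small beside the harbour difference she hopes to detect. Otherwise, she should measure both sets of mussels by optical targeting.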